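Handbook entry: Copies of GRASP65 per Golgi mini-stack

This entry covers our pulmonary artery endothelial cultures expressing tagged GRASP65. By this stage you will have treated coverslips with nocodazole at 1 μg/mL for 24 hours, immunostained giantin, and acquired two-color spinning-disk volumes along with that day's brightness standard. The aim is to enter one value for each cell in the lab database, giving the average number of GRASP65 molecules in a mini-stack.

Do not enter the mean or median per punctum. Expect roughly half the puncta to be stable two-stack units, which raises the mean about 1.5-fold if all stacks hold similar amounts and makes the median unreliable. Steps 4 and 5 matter most.

1. Build the mask from giantin, and keep touching pairs whole. An independent marker stops GRASP65 abundance from deciding what gets detected, and watershed cannot be trusted to separate every pair.
2. Measure the long axis, L, and background-subtracted integrated GRASP65 intensity of every object. View kinked objects by eye, since joined stacks often lie at an angle.
3. Set the unit length, l. Use electron microscopy of matching cultures if available, or begin with 0.6 μm. Deconvolve or calibrate with objects of known size, because blur and thresholding distort lengths.
4. Score each object as n = max(1, round(L/l)). A 1.2 μm object thus counts as two stacks. Revisit anything above two, which could be crowded or incompletely dispersed material.
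5. Convert intensity to molecules, and enter Σ molecules / Σn for the cell. Use identical objects in both sums so that every molecule is matched to a counted stack.
6. Log the fraction of objects with n = 2. One half is only a guide, and changing the drug dose or timing cannot be assumed to remove pairs.
7. Recalculate using only objects with n = 1. The answers should agree, with dimers about twice as bright. Otherwise, suspect misclassification or different composition and log the classes separately.
8. Flag short objects with double brightness, because a pair standing along the optical axis looks small.
9. Repeat with other plausible thresholds and values of l, and record the spread to show how much these choices matter.
10. Verify a subset by super-resolution or electron microscopy. Other groups' findings are mixed, and one large stack can be as long as a pair.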